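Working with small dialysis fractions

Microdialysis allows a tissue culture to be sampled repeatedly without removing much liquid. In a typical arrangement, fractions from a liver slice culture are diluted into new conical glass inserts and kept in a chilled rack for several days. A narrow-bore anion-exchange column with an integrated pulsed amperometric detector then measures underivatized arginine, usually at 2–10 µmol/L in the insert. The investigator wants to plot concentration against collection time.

An insert is part of the measurement. Although small volumes in glass suggest adsorptive loss, the error to look for first is a gain. Arginine passes through this column almost unretained, and even pure water from unwashed glass produces a peak that is integrated with it.

As a rough guide, expect the equivalent of half a micromole per liter immediately and a few micromoles per liter after a week in the cold. The earliest fractions wait longest and gain most, which can turn a flat profile into an apparent decline. Calibrating with new standards leaves this trend intact. The evidence for these amounts is slim, and your inserts may differ, so measure their contribution.

Begin by choosing polypropylene for fractions, calibrants, and blanks. A small, steady dip at arginine's position is possible with this material. Where only glass will fit, give it a 12-hour detergent soak, a thorough rinse in pure water, and drying at 80 °C. Do not assume that this treatment lasts through storage.

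Next, fill each kind of insert with pure water to the usual sample volume. Inject some at once and others after the longest wait any fraction will face. Express the peak as an arginine concentration, b. For a true concentration C in the insert:

Bias (%) ≈ 100 × b/C

An error under 5% therefore needs C greater than 20b. If b were 2 µmol/L, you would need more than 40 µmol/L, so these fractions would require a different container.

Then dilute into a verified calibration range, such as 1.5–30 µmol/L fitted with a quadratic, and repeat standards often because electrode response fades within days.

Finally, analyze cell-free medium unspiked and with three levels of added arginine, looking for 90–110% recovery. Confirm any medium peak by a different separation, as close replicates do not establish its identity. Avoid subtracting a medium interferent as a constant, since cells may consume it.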